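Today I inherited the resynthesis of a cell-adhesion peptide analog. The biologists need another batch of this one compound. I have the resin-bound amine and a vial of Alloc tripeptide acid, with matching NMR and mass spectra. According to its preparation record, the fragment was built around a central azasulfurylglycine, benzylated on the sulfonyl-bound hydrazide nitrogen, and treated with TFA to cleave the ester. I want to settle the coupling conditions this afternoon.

I will couple the acid as supplied, using 1.25 equivalents each of fragment, DIC and HOBt in DMF for 18 hours at room temperature.

What decides this is the state of the hydrazide nitrogen beside the sulfonyl. When it bears hydrogen, activation can rupture the tripeptide and leave only the N-terminal residue on the beads, or close a sulfahydantoin ring. Such a fragment needs temporary Fmoc protection there. Mine was benzylated at exactly that position, so the hydrogen is gone and there is nothing for Fmoc to protect. Installing the side chain in solution is also the sensible route for a single compound, and it leaves me no alkylation to do on resin.

Tomorrow I will wash the beads, cleave a small sample and look for the expected mass by LC-MS, as I would after any fragment coupling. Then I can cap with acetic anhydride and take off Alloc with Pd(PPh3)4 and dimethylbarbituric acid. I will wash with 0.5% sodium diethyldithiocarbamate before extending the chain.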